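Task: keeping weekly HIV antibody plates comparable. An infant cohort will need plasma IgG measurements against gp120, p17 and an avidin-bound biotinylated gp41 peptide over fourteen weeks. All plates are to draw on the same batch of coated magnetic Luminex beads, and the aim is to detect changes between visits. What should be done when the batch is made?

Divide it immediately. Refrigeration for weeks can inflate or reduce readings, particularly for biotinylated antigens, and one plate-wide adjustment cannot correct both. Block and suspend in PBS with 0.1% BSA, 0.02% Tween-20 and 0.05% sodium azide (pH 7.4). Hold some at 4°C and freeze the rest at −80°C in single-plate vials. One thaw is tolerated, but confirm that freezing improves stability: assay both stocks together with freshly thawed control serum at 24 hours and around week five. Include just-coupled beads in the later run as the reference, and adopt the vials if they shift less.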